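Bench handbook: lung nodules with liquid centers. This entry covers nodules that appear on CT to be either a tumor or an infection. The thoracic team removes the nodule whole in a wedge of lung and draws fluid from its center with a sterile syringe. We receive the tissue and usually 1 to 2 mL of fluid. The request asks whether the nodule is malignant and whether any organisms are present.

Send all the fluid to microbiology, as usual.

1. Confirm that the whole nodule arrived. With needle cores, which can miss tumor, some aspirate should go into formalin for a cell block. Here pathology has the entire lesion, so that sampling gap is absent.
2. Forward the fluid sterile and unfixed, with a small piece of fresh tissue, because formalin prevents culture.
3. Fix the remaining tissue in 10% formalin for thorough histology and organism stains, since it contains the source of any tumor cells in the fluid.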